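A photosynthesis researcher would naturally assume that looking farther into the red escapes the fluorescence of photosystem II and isolates its partner, photosystem I. In frozen leaves, however, the unwanted emission trails beyond the wanted band, and eventually its share grows again.

A cell biologist likewise trusts the green channel to report green fluorescent protein. Add the inhibitor dynasore, whose own glow decays quickly, and the protein's fluorescence seems shorter-lived, falsely suggesting an interaction. Each detector delivers a blend under one name.

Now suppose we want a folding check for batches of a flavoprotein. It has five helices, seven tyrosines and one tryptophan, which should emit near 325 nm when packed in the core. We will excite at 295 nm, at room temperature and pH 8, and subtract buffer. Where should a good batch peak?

We are predicting a whole sample from one component, and any overlapping emitter will pull the result toward itself. Tryptophan is our wanted signal. Our version of the tail or the drug is probably tyrosinate, which some proteins form near pH 8 and which emits at 340–345 nm. A good batch could thus peak beyond 325 nm and be discarded as partly unfolded.

You cannot assume that 295 nm lights up only tryptophan. Before setting an acceptance limit, run a tryptophan-free variant at equal concentration, pH and settings. If it is dark, expect about 325 nm. If it emits, examine the site using 7-azatryptophan, excited at 310 nm and detected near 380 nm, and verify that labelling preserves activity.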